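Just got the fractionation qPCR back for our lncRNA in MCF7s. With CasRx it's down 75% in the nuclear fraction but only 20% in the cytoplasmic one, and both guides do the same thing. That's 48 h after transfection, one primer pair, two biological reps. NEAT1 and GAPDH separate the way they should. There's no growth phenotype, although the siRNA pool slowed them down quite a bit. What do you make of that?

Most likely CasRx is clearing the nuclear pool and largely missing the cytoplasmic one. The usual construct is nuclear-localised, as are U6-driven guides, so RNA that has already been exported escapes it, and a stable transcript could easily persist for 48 hours. Since siRNAs work mainly in the cytoplasm, your results would fit a cytoplasmic function. Two concordant guides and clean markers make the pattern believable, though with two replicates, 20% may be no change at all.

The main competing explanation is that the siRNA slowdown is off-target, which is common with growth phenotypes. A less likely one is that your primers also detect a cytoplasmic isoform lacking the guide sites, or mostly report unspliced precursor in the nucleus.

I'd start with the cDNA you have. Run an exon junction pair and a pair spanning a guide site, with no-RT controls on the original RNA. Also work out how much of the transcript lives in each compartment, using cell equivalents. If it's 80% cytoplasmic, you've only removed about 30% overall, and I wouldn't expect a phenotype.

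Next, test the siRNAs individually at 5 to 10 nM, measuring growth and knockdown in both fractions. If several slow growth in proportion to cytoplasmic depletion, and their seed-matched C911 controls don't, the effect is probably real. If only one does despite similar knockdown, or its C911 control does too, it's probably off-target.

Alongside that, take CasRx out to four and six days, with three replicates and selected or stably expressing cells, since plasmid dilution can hide a growth effect. If the cytoplasmic pool falls late, it was just slow turnover. If it holds, try CasRx without localisation tags, cytoplasmic PspCas13b-NES with its own guides, or CRISPRi if the promoter is clear of neighbouring genes. With either Cas13, moving the protein leaves U6 guides mostly nuclear, so transfect the same spacers in a modified U1 snRNA cassette, which gets them capped and exported, and compare with U6 in your fractions.

The most convincing finish would be rescue with an siRNA-resistant transcript. Until then, I wouldn't read the CasRx result as evidence that the lncRNA is dispensable.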